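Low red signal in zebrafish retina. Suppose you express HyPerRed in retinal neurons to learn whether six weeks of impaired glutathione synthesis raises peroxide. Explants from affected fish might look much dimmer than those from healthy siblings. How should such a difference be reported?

Reporting less peroxide could mistake sensor loss for a biological improvement. HyPerRed appears to go dark in fly neurons after weeks of impaired antioxidant metabolism, although that evidence is anecdotal and does not cover fish. Image affected, healthy and sensorless retinas at identical settings, then add an oxidant and reverse it. Cover every age being compared, starting with the oldest, and keep spare fish for a late lipid oxidation stain. If both sensor groups exceed background and respond, compare them. Record dark or unresponsive retinas as unmeasurable and move imaging earlier.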